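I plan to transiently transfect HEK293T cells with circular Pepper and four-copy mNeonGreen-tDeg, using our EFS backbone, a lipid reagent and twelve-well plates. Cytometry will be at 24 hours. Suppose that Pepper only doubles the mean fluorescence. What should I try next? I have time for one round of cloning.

I would start with the fact that you expect a regulated protein to stay regulated at a level set by your vector. Proteins made in bulk often escape their usual restraints. Overexpressed TRPM6/TRPM7 ion channels, for instance, reportedly resist inhibition by magnesium-ATP, although native channels are only partly protected. Nobody has settled why, so that is just a similar pattern.

Your restraint is degradation. If reporter survives without Pepper, the denominator of your ratio swells, and you might spend your cloning round redesigning a good aptamer.

Twofold over a bright control is just what EFS gives in this system. Despite its moderate reputation, it exceeds the expression window in which tDeg stays dark, probably by making protein faster than cells destroy it. Move the reporter to UbC, where you can expect about tenfold. Clone miniCMV alongside, but expect nearer sixfold, since too little expression limits signal. Run each with and without Pepper, keeping aptamer expression comparable, and choose the best ratio with a nearly dark control and adequate brightness.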